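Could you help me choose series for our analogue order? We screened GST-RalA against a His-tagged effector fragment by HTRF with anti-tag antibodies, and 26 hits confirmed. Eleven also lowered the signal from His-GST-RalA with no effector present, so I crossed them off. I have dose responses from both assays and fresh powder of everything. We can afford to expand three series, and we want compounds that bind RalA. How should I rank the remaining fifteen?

Restore the eleven before you rank anything. Your control contains RalA, so a real ligand could lower its signal, and you may have crossed off the series you want. One plausible but unproven route is altered energy transfer between molecules paired through GST.

1. Titrate His-GST-RalA to match the primary signal. Prepare His-GST at that concentration with identical antibodies and buffer.
2. Run all 26 as dose responses in all three assays, checking the donor channel for optical interference.
3. Drop compounds that inhibit His-GST near their primary potency. Keep those that spare it, even if they are equally potent in the two RalA assays.
4. Measure binding to GST-free RalA by SPR or thermophoresis, including hits that were flat in both controls.
5. Test binders by native co-immunoprecipitation, normalised to recovered bait, and then for effects on RalA activity in cells.

Choose your three series from those results. The control pattern alone cannot justify an order, because its predictive value is unknown and aggregation or denaturation of RalA could also produce it.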